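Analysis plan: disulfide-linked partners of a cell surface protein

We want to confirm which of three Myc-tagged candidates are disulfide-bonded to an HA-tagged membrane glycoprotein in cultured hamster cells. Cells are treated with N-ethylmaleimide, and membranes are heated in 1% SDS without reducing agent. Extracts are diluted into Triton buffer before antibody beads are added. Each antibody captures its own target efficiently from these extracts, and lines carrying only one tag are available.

The customary first choice is to precipitate each protein in turn and require recovery of the other, and we will do exactly that.

This requirement is unsafe for intact membrane complexes in mild detergent, where real subunits may be recovered one way only. The suspected reasons are tags hidden within the assembly and partners lost during capture. Our extracts are heated in SDS, which unfolds the proteins and exposes their tags, and the partners we seek are held covalently. A true pair should therefore be recoverable from either side.

We will perform anti-HA and anti-Myc captures, with singly tagged lines as negative controls. Gels will receive about 1% of the input, 3–10% of the eluate to detect the captured protein, and the remainder to detect its partner. Because pull-down performance differs between labs, we will verify target capture in each run.

A candidate will be confirmed when both captures reproducibly yield a species that carries both tags and separates into its components on reduction. Other candidates will be reported as unconfirmed.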